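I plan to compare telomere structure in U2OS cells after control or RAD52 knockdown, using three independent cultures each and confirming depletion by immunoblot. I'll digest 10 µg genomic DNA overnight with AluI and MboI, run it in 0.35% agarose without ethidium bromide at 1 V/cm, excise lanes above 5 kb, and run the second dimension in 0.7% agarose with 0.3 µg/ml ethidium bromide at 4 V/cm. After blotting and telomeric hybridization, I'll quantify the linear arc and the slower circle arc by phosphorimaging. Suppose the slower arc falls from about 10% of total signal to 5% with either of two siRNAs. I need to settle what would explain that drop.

If I concluded that RAD52 makes telomeric circles and proved wrong, where would the mistake lie? Two siRNAs and the immunoblot tie the change to RAD52, but neither tells me what the arc contains.

The second dimension retards molecules according to shape. A relaxed circle runs slowly, but so does a linear telomere carrying an internal or terminal loop, and these can share the arc. All survive AluI and MboI and bind the probe. U2OS telomeres are rich in nicks and gaps, which let repeats pair within a molecule, so looped linear DNA is a serious candidate. Without crosslinking, some loops could also form or dissolve during handling. Looped molecules need only account for five percentage points of total signal to explain the whole drop, which is plausible, especially as RAD52 anneals strands.

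I would therefore conclude that RAD52 depletion halves the share of slowly migrating, structured telomeric DNA. This gel cannot settle whether circles, loops or both were lost. I would recover the arc from scaled-up, psoralen-crosslinked, telomere-enriched preparations and count free circles and looped linear molecules by electron microscopy in each condition. A C-circle assay would help, but reports only the partly single-stranded subset of circles.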